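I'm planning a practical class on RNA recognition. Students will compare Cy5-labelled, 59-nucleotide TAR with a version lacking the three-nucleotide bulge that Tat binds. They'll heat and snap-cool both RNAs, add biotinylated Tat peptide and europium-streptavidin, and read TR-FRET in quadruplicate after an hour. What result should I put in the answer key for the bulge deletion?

**Best answer**

Consider what will actually meet the RNA: a short peptide mounted on a detection protein many times its size. Modified molecules can do things that their native forms can't, because the addition changes the available contacts. There's a genetic example in yeast, where adding a tag to a protein's end can enable it to rescue a defect. Nobody knows how, but it's easy to give the normal protein the credit.

Your students would similarly credit Tat with a signal that depends on the detection arrangement. Expect the deletion to stay bright, inviting the false conclusion that the bulge hardly matters. Streptavidin may cluster the components, though that is unproven, and full-length TAR itself retains more bulge-independent signal than a short hairpin.

Pick your reagents for the contrast between wild type and mutant. Biotin-streptavidin is largely nonspecific on either partner in this system, whereas N-terminally FLAG-tagged peptide with a 31-nucleotide 5′-Cy5 hairpin gives a smaller, more specific signal. Begin with 50 nM of each and 2.5 nM europium anti-FLAG. In a rehearsal, check that the bulge deletion and an arginine-substituted peptide lose signal, and that unlabelled wild types compete but mutants don't. If so, your key can say that deleting the bulge lowers the 665/615 nm ratio toward the no-peptide background, though some signal may remain.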